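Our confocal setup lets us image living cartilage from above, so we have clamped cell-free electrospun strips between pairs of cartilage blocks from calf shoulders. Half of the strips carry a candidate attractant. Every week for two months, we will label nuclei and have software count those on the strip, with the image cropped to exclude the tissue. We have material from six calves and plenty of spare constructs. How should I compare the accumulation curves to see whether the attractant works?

Fix some constructs at intervals, and assess the cartilage surface and strip together in vertical sections. Your crop removes the probable source of the cells. As cultured cartilage loses its outer film, the lamina splendens, chondrocytes seem to slip out and spread. A steep curve could thus record tissue decay, and an attractant that also preserves matrix could flatten it.

Begin by fixing fresh constructs to document cutting and clamping injury. Then harvest from both arms at, say, two, five and eight weeks, immediately after imaging, and code the slides.

Rate the articular surface from end to end. Give 0 when it is smooth, 1 when the film has gone, 2 for moderate superficial erosion and 3 when the surface is wholly lost. Bright collagen II or proteoglycan staining does not prove that it is intact.

On that same section, rate the strip 0 for no cells, 1 for up to four, 2 for five to nineteen and 3 for continuous cover. Save the actual counts, and log cells spreading over the blocks. List cells within the mesh separately, since tight pores may keep them out.

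Next, graph erosion and colonization over time for each arm, with one value of each per construct. Present the plain difference between arms, because treatment may alter erosion, alongside the difference among equally eroded constructs of the same age. If few such constructs exist, say that attraction and release are inseparable here.

Recruitment is most credible when treated strips gain cells without greater erosion, although division could add to them. Gains accompanied by damage suggest release. Fewer cells beside smoother blocks suggest protection, with attraction unresolved.

Finally, inspect lifting layers and emerging cells by scanning electron microscopy, and check collagen I for fibroblast-like change before describing any repair.

Not every laboratory sees this association, and the matched comparison has not been validated. Establish whether it appears across your calves.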